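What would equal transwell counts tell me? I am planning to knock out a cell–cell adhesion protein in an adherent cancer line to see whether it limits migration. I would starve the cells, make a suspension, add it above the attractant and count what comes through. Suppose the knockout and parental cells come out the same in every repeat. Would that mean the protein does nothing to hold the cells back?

Calling that "no role" would assume that your controls had a chance to be held back. In starved A375 melanoma cells, sparse or freshly seeded controls migrate about as much as NECTIN1 knockouts, while densely settled controls migrate less. Missing adherens junctions are the probable explanation. For your line and protein, this is a risk to check.

Seed both genotypes densely, starting from the A375 figure of 40,000 cells per 6.5 mm insert. Expose one set to attractant immediately. Give the other 12 hours on the membrane without serum, IGF1 or insulin first, keeping total starvation equal. At transfer, check viability and junctions on spare inserts and count cells already through. Subtract those, then compare absolute counts.

If settling lowers control migration and opens a gap, immediate seeding hid an effect. An identical gap both ways means you can skip settling. If the controls lack junctions, you have not tested restraint by junctions. If they have them, migration is measurable and neither protocol shows a gap, report a negative for those conditions.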